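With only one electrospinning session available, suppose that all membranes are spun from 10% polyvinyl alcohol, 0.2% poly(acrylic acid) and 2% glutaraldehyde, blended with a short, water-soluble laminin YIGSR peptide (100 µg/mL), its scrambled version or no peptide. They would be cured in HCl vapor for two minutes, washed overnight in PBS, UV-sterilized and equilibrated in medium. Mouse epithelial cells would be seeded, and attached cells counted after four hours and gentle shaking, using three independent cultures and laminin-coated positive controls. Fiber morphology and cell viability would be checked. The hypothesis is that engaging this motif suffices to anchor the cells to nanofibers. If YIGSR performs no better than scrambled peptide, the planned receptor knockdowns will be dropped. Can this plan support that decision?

Dropping the knockdowns requires confidence that the cells met accessible YIGSR and failed to use it. Your controls cover cell health, adhesive competence and fiber structure, so the question is what the fiber surface will present.

The peptide makes up about 0.1% of the polymer mass, which could suffice if it stayed exposed. However, polyvinyl alcohol swells in water even after crosslinking, and a peptide this small should diffuse out of a submicron fiber long before an overnight wash ends. Poly(acrylic acid) could attract its arginine, but the salt in PBS will largely screen that interaction.

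Glutaraldehyde might rescue this by tethering the peptide as well as crosslinking the polymer. Yet YIGSR has no lysine, leaving its N-terminus, if uncapped, as the main attachment point. Acid curing protonates that amine while favoring reaction with the vastly more abundant polymer hydroxyls, and any simple imines formed can hydrolyze during washing. Some peptide may remain, but you cannot assume a useful amount. Leftover aldehydes could also capture proteins from the medium or cells, encouraging attachment regardless of sequence.

All three membranes could therefore present nearly the same surface, even with good morphology, viability and attachment to laminin. A tie would then say nothing about the motif, so the plan as written cannot support your decision.

Use your one session to spin peptide-free membranes, then cure, wash and quench them with glycine. Couple YIGSR or its scramble, each with the same amine-terminated spacer, to the poly(acrylic acid) carboxyls using EDC/NHS. Before seeding, confirm comparable, accessible peptide on spare pieces taken through washing, UV and equilibration, for example using tagged versions and a probe too large to enter the fibers. Drop the knockdowns only if YIGSR is demonstrably on the surface and still does no better than the scramble.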